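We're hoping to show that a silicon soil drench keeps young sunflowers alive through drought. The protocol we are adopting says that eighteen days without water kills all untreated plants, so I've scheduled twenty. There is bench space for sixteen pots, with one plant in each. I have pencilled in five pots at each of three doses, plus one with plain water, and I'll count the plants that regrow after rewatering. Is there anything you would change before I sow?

Yes, I would use one dose and give half the bench to controls. The protocol's claim could trace back to a single plant, and your pots may dry more slowly than theirs. Two additional days do not guarantee death, so regrowth alone cannot be attributed to silicon.

1. Ask how many untreated plants support the claim. Unless you can verify it on your own bench, assume that several controls will recover.

2. Draw lots to assign eight pots to the drench and eight to the same volume of water. Intermix them and dry them down together.

3. Decide now how you will define survival and score root injury in both groups, since green shoots can hide damage.

4. Judge the drench against those controls with a one-sided Fisher's exact test. To see how much they matter, suppose that six drenched plants recover. The p-value would be about 0.003 if no controls lived, but 0.16 if three did.

Eight per group can reveal only a dramatic benefit. If the comparison is unclear, give the counts and describe the question as unresolved.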